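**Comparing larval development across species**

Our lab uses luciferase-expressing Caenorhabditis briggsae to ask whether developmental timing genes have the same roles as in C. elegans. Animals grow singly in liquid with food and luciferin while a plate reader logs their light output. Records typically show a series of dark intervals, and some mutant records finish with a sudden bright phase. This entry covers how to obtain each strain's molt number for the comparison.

Inspect the head of any animal that brightens when it should go dark before assigning its molt number. In C. elegans lin-28; lin-46 mutants, this pattern can accompany failed shedding of the pharyngeal cuticle. Its meaning in C. briggsae needs direct confirmation.

1. Number dark intervals within each record, because slow development makes control timing misleading.
2. Mark whether brightening replaces an interval or follows the last one. The former suggests a shedding problem, and the latter possible bursting. Flag incomplete intervals as possibly abnormal molts.
3. Stop the reader after the event and collect flagged animals and unaffected siblings, labeled by well. Worms from agar cannot stand in, because the defect may occur only in liquid.
4. Check head and vulva by differential interference contrast, since either injury can accompany extra light. Cuticle anchored through the mouth plug indicates failed shedding, whereas vulval extrusion indicates bursting. Do not infer death from brightness.
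5. Enter attempted molts, completed molts and culture conditions, treating counts from burst animals as minimums. Otherwise, an overlooked molt could masquerade as a species difference.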